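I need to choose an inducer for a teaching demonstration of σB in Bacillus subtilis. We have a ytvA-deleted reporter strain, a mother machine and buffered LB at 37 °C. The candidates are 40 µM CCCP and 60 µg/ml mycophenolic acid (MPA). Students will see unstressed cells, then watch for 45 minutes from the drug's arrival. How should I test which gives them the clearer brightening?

Comparing unlike stimuli in a short window can make a slow response seem feeble. Horse white blood cells, for instance, give their oxidative burst late, for unknown reasons, so recordings timed for other mammals underestimate it.

That misleads only when you want to know the eventual response. MPA will indeed be caught early: it takes about 190 minutes to reach half-maximum and then stays high, so priming experiments must wait hours for its plateau. Your students, however, get 45 minutes, and nothing that happens afterwards can change which demonstration is better.

Run the ordinary short comparison. Take baseline frames, image both lanes every few minutes for 45 minutes after arrival, and choose the larger rise. Expect CCCP to win, since its transient response is half-maximal by about 20 minutes.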